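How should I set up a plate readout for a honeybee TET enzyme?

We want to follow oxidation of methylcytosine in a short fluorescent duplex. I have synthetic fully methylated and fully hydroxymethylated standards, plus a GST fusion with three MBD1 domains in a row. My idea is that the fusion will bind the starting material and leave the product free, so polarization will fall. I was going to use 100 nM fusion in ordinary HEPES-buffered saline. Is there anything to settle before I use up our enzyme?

Start detection at 300 mM NaCl with 0.5 µM fusion, and optimize salt and protein together on your standards. At the roughly 150 mM NaCl in ordinary saline, this construct shows essentially no methylation preference, so an active enzyme could look dead. The repeated domains probably strengthen nonspecific electrostatic binding, which extra salt suppresses.

1. Prepare each standard at 10–20 nM in 20 mM HEPES, pH 7.4, with 150, 250, 300 and 400 mM NaCl.
2. Titrate the fusion against both at every salt level. Go up to several micromolar, because salt also weakens the binding you want, and a short titration can miss the useful range.
3. Fit both dissociation constants and calculate r = Kweak/Ktight. Pick a salt level where r is large and the methylated duplex still approaches saturation.
4. Set the fusion near √(Kweak × Ktight). With simple binding and excess protein, your window is (√r − 1)/(√r + 1) of the full span, or about half at tenfold selectivity.
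5. Mix the standards to give 0–100% methylated DNA, wait 10–15 minutes, and confirm a linear response.
6. Run the enzyme in its own reaction buffer. Then add an equal volume of detection mix. For the starting conditions above, that is 1 µM fusion in 600 mM NaCl if the reaction has no NaCl, and correspondingly less salt otherwise. Check separately whether this stops your enzyme and releases it from the DNA.
7. If you test inhibitors, also add them to an enzyme-free 1:1 mixture of the standards to catch interference with the fusion.

Retune if you change the comparison. Fully methylated versus hemimethylated DNA, for instance, starts at 400 mM NaCl and 1.5 µM fusion.

These numbers rest on one DNA sequence, and other labs have had mixed results, so trust your own paired titrations. Whether competitor DNA could replace the salt is untested.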